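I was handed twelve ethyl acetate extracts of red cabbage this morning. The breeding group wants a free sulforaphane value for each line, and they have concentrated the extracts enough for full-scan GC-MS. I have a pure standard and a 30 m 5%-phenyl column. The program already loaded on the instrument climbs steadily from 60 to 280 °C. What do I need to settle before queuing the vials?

Each peak area will come from whatever survives several minutes in the column, and on that climb sulforaphane can decompose to 3-butenyl isothiocyanate. Cooling the inlet wouldn't stop this. I'll hold the oven at 150 °C until sulforaphane is completely out, with the inlet at 225 °C, a 20:1 split and the transfer line still hot. Then I'll follow m/z 113 through my standard's entire run, because column loss makes a broad hump just before sulforaphane, well after the product's usual peak. Evidence on shorter columns is thin, so I'll compare both programs.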